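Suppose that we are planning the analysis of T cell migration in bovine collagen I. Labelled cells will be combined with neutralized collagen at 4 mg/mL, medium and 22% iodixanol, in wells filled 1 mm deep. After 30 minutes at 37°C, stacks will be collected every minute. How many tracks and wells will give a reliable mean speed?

Every well contains the same heavy dose of an additive, and replication cannot expose a bias common to all. Substances this abundant often restrain the processes around them. The ammonium sulfate that preserves the protease inhibitor PAI-1 also blunts its response to copper, perhaps through general stabilisation.

Here iodixanol restrains fibril assembly, so the tracks would record drifting, which could be mistaken for crawling. As little as 3% can keep collagen liquid, with gelling restored by removal.

Before choosing sample sizes, set the collagen without iodixanol for 30–60 minutes. Then equilibrate with isotonic 22% medium through two or three roughly hourly exchanges. This route needs a pilot, so confirm that the gels remain solid and the cells viable throughout recording. Use the variation between those pilot wells to choose the number of replicates.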